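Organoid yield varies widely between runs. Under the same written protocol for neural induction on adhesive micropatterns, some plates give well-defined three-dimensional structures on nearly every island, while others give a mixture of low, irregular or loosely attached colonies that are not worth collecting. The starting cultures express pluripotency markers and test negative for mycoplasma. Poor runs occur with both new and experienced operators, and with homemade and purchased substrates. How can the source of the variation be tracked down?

The likeliest source is the cells at the start of induction, especially how many occupy each island. Sparse islands tend to stay low or irregular, while overloaded ones pile up and loosen. Photograph fixed positions just before induction, count nuclei on a spare pattern and compare both with final yield. Then test half, usual and 1.5 times the seeding density, and start induction at a defined coverage. If the aim is central protrusions under SB431542 and CHIR99021, try islands at least half covered but not yet full. Full ones tend to form domes, even with a normal SOX2 center and brachyury edge. Other protocols may need confluence.

Next comes the state of the source culture, because pluripotency markers do not report responsiveness to induction. Seed equal numbers from sister cultures harvested at about 60% and 90% confluence. If they differ, fix the harvest confluence, feeding interval and passage range. Keep dissociation time and ROCK inhibitor exposure constant too.

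Matrix coating is third, particularly if both substrate types receive the same protein. Peeling despite good initial coverage points here, and calls for one lot, cold handling and a fixed concentration. Suitably covered islands that stay attached but flat point more toward the induction medium, so compare fresh small molecules and supplements.

To separate these efficiently, cross two cell preparations with two coating batches and two medium batches on one day, in duplicate, and repeat over three runs. Score every island and see which factor failure follows. If none does, return to an early, genetically checked bank and start each run a fixed number of passages after thawing.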